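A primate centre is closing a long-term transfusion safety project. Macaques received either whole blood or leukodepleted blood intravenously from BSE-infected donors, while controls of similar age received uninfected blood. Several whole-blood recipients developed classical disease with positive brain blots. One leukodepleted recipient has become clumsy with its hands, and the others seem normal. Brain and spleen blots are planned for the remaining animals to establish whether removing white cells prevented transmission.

**1. How could an infected recipient come to have negative blots?**

Blood-borne prions do not always produce the classical pattern. In mice, abnormal prion protein (PrP) can be restricted to the spinal cord, where immunohistochemistry reveals it although blotting fails, sometimes in outwardly normal old animals. Transmissible disease can also occur with no detectable abnormal PrP. The spleen can be negative in both forms. These outcomes are relatively commoner after plasma than buffy coat, and macaques can develop spinal disease after leukodepleted blood. Removing cells might thus alter the illness while appearing to prevent it.

**2. What should be done with each animal?**

The essential addition is fixed spinal cord from every macaque, including the healthy ones and controls. First document limb and tail function. At necropsy, take brain with brainstem, spleen, and the full cord with dorsal roots. Fix half the brain and spleen and freeze the rest. Fix cervical, thoracic and lumbar cord, freezing only short pieces between them, since lesions may occupy few segments.

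Blot brain and spleen after proteinase K digestion. Whatever the result, immunostain every fixed tissue, having validated pretreatment on positive and aged negative cord. Grade spongiform change and neuronal vacuolation blind on haematoxylin and eosin sections, region by region, using the controls to set thresholds.

**3. How do the findings answer the centre's question?**

Animals with resistant PrP or specific deposits are infected, with spinal-only and symptom-free cases listed separately. Those with only unexplained signs or excess lesions are suspected cases, requiring investigation of other causes and possibly bioassay. Negative PMCA or RT-QuIC cannot dismiss them. Record "no infection detected" only when signs, lesions and abnormal PrP are absent, and "indeterminate" if such an animal lacks cord histology.

Compute 1 − (leukodepleted attack rate / whole-blood attack rate), with confidence intervals, for blot positives, all infections, and infections plus suspects. A declining estimate points to atypical breakthrough. Macaque evidence is sparse, and it does not establish that people develop these forms.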